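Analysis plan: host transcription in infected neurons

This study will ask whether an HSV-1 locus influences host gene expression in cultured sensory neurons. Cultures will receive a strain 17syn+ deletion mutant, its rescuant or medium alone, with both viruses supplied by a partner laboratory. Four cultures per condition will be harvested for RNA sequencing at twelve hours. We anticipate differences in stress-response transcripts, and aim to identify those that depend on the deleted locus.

The mutant-versus-rescuant contrast captures the effects of every genetic difference between the stocks. Supplied pairs in this strain can be correct at the target while differing by about a dozen protein-altering mutations elsewhere. Any effects of these would recur in all four cultures and could be highly significant, so attribution will rest on the following steps.

1. We will sequence whole viral genomes from the same low-passage stocks used to infect the neurons.

2. Reads from both stocks will be aligned to a single reference. We will verify the deletion's endpoints, since a donated virus can lack far more sequence than stated.

3. We will tabulate unshared substitutions, indels, large deletions and foreign sequence, including segments of related viruses. Each entry will give its coding effect and frequency, defined as supporting reads divided by total reads at the site. Intermediate frequencies will be flagged as suggesting a mixture, and unresolved regions such as tandem repeats will be listed.

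4. The pair will count as matched if it shares essentially all near-fixed variants outside the deletion. Departures from the reference that both carry will not count against it, because they cannot alone explain a difference between the two.

5. Host expression will be compared between the viruses with control of the false discovery rate. For a matched pair, the rescuant will be accepted as a sound control.

6. A mismatch will be treated as weakening the link to the locus without refuting it. In that event we will obtain independent mutants, sequence them, and ask whether they share the expression changes while several viruses with the locus intact lack them. A fresh, sequenced pair from one cloned genome would also be workable, and our choice is one of convenience.

Transcripts will be called locus-dependent only after a genome match or confirmation by independent mutants. All other changes will be reported as differences between stocks for which background mutations have not been excluded.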